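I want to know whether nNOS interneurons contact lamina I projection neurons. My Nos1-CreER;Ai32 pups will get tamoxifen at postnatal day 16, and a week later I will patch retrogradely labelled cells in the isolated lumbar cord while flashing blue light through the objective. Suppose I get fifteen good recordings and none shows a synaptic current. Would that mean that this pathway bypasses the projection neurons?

I couldn't conclude that, because the interneurons might never have fired. A week after tamoxifen, brief, modest flashes give these cells only small, subthreshold depolarizations. Photocurrents are much larger by three weeks, probably because opsin accumulates.

I'll therefore move recording to about three weeks after induction and patch labelled cells first, counting spikes with my mapping light in the same preparation. Then I'll map with ten 5 ms pulses at 0.1 Hz and confirm apparently direct inputs in tetrodotoxin plus 4-aminopyridine. I'll interpret silent targets only once I've seen the interneurons fire reliably.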